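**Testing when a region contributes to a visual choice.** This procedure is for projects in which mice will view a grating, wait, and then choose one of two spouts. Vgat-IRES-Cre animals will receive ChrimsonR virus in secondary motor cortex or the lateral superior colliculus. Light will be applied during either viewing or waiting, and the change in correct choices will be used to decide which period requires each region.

The usual approach is to pulse rapidly so that no spikes escape. Its flaw is that, in secondary motor cortex, fast trains produce inhibition that outlives the light. A train given during viewing may therefore impair waiting, and the deficit will be credited to the wrong period.

1. **Use high-titer virus and 200 µm fibers, and wait at least two months.** The rates below are established for local firing in awake mice prepared this way.
2. **Set 2 ms pulses of 635 nm light at 2 mW.** Measure at the patch cable tip, because power is lost along the light path.
3. **Use 10 Hz in secondary motor cortex.** This is the most important setting. It already suppresses neighboring neurons completely, so going faster risks carryover without improving local silencing.
4. **Use 20 Hz in the lateral superior colliculus.** Anything slower gives only partial silencing there.
5. **Recalibrate if the preparation differs.** Other regions or opsins, weak or transgenic expression, transcranial light and distant cells may need other settings. Make optrode recordings in awake animals with the same expression as the behavioral cohort, so that the result applies to them.
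6. **Interleave no-light trials with epoch-length trains at 5, 10, 20 and 40 Hz.** Collect about 20 of each, and allow full recovery so that one trial cannot affect the next.
7. **Remove light-excited cells from the analysis.** Their added spikes conceal the suppression of the others.
8. **Compare firing during and after trains with no-light firing.** This reveals incomplete silencing and lingering inhibition, but does not tell you what causes the lingering.
9. **Correct the rate.** Reduce it if inhibition lingers, and increase it if cells fire between pulses. If no rate solves both, change power or pulse width and repeat.
10. **Fix one rate for each region before behavioral testing.** A fast train is right if slower ones let spikes through and recovery is prompt. Adopt the lowest rate that gives both full silence and prompt recovery.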